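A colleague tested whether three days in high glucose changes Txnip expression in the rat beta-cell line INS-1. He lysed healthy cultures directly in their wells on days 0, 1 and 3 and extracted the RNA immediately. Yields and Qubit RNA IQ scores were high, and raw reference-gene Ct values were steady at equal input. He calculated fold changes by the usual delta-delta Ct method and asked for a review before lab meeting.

A good IQ score can mislead in RNase-rich material such as freshly isolated islets, where acinar carryover probably degrades the earliest samples and creates a false rise over time. These cultures are an established cell line, so they contain no acinar cells, and day 0 follows no tissue digestion. The steady reference Ct values also give no hint of template loss. His analysis can go ahead as calculated, with day 0 as the baseline and IQ named in the methods as the quality check performed.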